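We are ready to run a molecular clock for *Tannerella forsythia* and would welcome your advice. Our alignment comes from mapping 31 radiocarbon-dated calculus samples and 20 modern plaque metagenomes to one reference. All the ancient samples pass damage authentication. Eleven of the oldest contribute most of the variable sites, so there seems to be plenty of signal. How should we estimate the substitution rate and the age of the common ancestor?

Start by determining each tip's species from its own assembly. Bin samples individually and accept genomes with at least 50% completeness and less than 10% contamination. Run dRep at 95% average nucleotide identity, including isolates and ancient and present-day metagenomic genomes from throughout *Tannerella*. Make sure the clusters are clades under both universal and species-derived markers.

Your eleven variable samples may be *Candidatus* Tannerella abscondita. This sister species is frequent in ancient calculus, maps to your reference, and passes damage tests because it is truly old. Having no prtH or forsylisin, it even looks like a forerunner of virulent strains. A clock would treat the gap between two species as change within one, distorting both rate and root age, whichever model you chose.

Next, map competitively to one representative per cluster, set mixtures aside, and rebuild an alignment for *T. forsythia* alone. Assignments without an assembly are tentative, so run with and without them. Finally, test temporal signal by root-to-tip regression and date randomization. Fit the clock only if that signal remains.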